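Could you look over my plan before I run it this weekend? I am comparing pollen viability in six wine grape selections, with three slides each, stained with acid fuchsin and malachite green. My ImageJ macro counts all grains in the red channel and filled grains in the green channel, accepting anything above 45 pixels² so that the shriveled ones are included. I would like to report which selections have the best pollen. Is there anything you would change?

Stained cytoplasm registers in green even when it lies outside a grain. Some grape genotypes have small fuchsin-positive blobs on their viable grains, and these never enter the red total. If your 45-pixel² limit admits one per five viable grains, a true 60% becomes 72%, and all three slides can agree on it.

I would proceed as follows.

1. Search each selection's originals for blobs, and measure some alongside aborted and viable grains.
2. Replace the shared limit with two. Keep red below the smallest aborted grain, and lift green to just under the smallest viable grain in any selection. Your shriveled grains will still be counted in red.
3. Sum about 1,000 grains per sample and calculate 100 × green / red.
4. Run the old setting too, and inspect which objects vanish. There is little direct evidence on how much this filter helps, so see for yourself.
5. Check each selection against a manual score before ranking them.

Wherever blobs are as large as viable grains, rely on manual scoring.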